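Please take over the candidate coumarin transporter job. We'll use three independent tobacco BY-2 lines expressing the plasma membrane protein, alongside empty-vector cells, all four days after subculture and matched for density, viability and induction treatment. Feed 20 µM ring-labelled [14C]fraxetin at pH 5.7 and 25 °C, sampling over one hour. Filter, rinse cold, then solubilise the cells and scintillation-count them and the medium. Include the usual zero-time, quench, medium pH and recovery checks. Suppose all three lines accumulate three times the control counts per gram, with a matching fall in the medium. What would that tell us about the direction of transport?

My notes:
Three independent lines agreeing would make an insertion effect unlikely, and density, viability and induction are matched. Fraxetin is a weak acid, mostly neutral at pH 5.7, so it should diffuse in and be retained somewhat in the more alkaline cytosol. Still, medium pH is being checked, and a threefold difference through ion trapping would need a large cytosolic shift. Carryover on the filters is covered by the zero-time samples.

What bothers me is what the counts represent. Tobacco cells readily glucosylate hydroxycoumarins, so much of the fraxetin may be stored as conjugates within the hour. Could that reverse my reading? It could if I measured only free fraxetin in cell extracts, because that small pool need not follow the total. Cells expressing an exporter might hold more free compound while holding far less conjugate. Here, though, the ring label stays with the glucosides, and I am solubilising whole cells and counting the medium too. Parent and conjugates are already summed on both sides, and the recovery check covers unequal losses. A plasma membrane exporter of either form should leave fewer counts in the cells and more outside.

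I'll run the job as written. Three times the control counts in all three lines, with a matching fall in the medium, would support net import of fraxetin promoted by the protein. It wouldn't establish the mechanism or uphill transport, but the net direction doesn't depend on either.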